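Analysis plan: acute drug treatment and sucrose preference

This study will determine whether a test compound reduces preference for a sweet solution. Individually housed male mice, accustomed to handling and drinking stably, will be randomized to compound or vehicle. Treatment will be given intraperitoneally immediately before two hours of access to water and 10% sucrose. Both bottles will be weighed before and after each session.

Volumes will be corrected for empty-cage drip, and preference calculated as 100 × sucrose / (sucrose + water). Preference will not be interpreted alone, because an unfamiliar injection can increase water intake in handled mice, imitating anhedonia or concealing a drug effect.

About two weeks will be reserved for preparation. Three or four uninjected sessions will define reference ranges. Vehicle will then be injected before sessions on consecutive days through to dosing, as the water response may persist when injections are spaced out.

Dosing will require three successive injected sessions with water and preference inside the reference ranges. Sucrose intake, total intake and rest-day drinking will not count toward readiness. Because this criterion is unvalidated, individual water records will also be inspected, and habituation extended if they remain high.

The final vehicle sessions will supply the baseline. Changes in water, sucrose and preference will be compared between compound and concurrent vehicle groups. A water increase in all groups will prompt further habituation and retesting. Lower preference with unchanged sucrose intake will be considered insufficient evidence of reduced reward.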